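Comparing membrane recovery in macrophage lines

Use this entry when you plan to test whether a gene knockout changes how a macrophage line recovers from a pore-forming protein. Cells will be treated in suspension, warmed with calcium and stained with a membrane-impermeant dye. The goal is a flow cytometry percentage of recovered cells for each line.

Dye uptake is graded, so cells below the valley between peaks can still contain extra dye. Have such cells resealed only partly? In fibroblasts wounded with streptolysin O, our best guess is yes. Outcomes vary between labs, so watch for the same staining in macrophages and test for it as follows.

1. Run an untreated control and three or four titrated doses, because one weak challenge can leave different lines looking alike.
2. Allow one and five minutes of recovery, since the shorter interval may expose a difference.
3. Include calcium-free tubes at a nonsaturating dose. Match wounding and untreated baselines between lines, because extra damage can resemble poor repair.
4. Overlay treated and untreated histograms, since percentages alone conceal a displaced dim peak.
5. Score every file at the valley and at the untreated population's upper edge. This is the key comparison, as it counts the partly stained cells that the valley accepts.
6. Keep the established settings if the scores agree and the dim peaks have not moved. Adopt the edge gate or shorter recovery when it repeatedly shows a difference those settings overlook.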